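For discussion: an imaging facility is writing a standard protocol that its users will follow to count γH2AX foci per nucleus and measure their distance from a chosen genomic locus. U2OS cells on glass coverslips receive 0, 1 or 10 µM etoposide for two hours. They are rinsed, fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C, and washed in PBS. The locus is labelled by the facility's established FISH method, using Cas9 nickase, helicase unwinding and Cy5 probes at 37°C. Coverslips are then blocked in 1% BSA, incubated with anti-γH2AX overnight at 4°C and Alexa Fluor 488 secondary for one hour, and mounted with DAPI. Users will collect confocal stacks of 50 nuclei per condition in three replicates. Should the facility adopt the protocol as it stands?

Cas9 nicking might seem likely to create damage signal, but it happens after fixation, when cells can no longer phosphorylate H2AX in response. Labelling at 37°C also avoids the heat denaturation that can harm epitopes. Neither step argues against adoption.

Crowding and optics set limits of modest size. Assuming a 1,000 µm³ nucleus and 0.2 µm³ per optically blurred focus, 200 foci fill about 4% of the volume. Some merging is possible at 10 µM, especially in S phase, but the 1 µM dose provides a less crowded condition. At that assumed density, a random point lies about 0.9 µm from its nearest focus, well above a typical chromatic offset of 0.1 to 0.2 µm.

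The fixative is harder to dismiss. It is half acetic acid, roughly 9 M, and crosslinks nothing. Histones are acid soluble, and methanol with acetic acid can extract them or compromise their staining, although results differ between laboratories. That may help probes reach DNA, but γH2AX is itself a histone. Cold, brief exposure and precipitation by methanol may retain enough, yet nothing stated shows this, since the established method validates only the FISH signal. The loss need not be complete to matter. If half the foci fell below threshold, counts would halve and nearest distances for randomly placed foci would grow by about 26%. A convincing dose response could persist, and 150 nuclei per condition would simply measure the bias precisely.

The facility should therefore not adopt the protocol until it has run one fixation comparison. Sister coverslips at all three doses should receive either the full protocol or standard 4% formaldehyde fixation, permeabilisation and γH2AX staining, with focus counts and contrast compared at matched settings. Agreement would justify adoption as written, whereas substantial loss would call for a crosslinking fixation with the FISH revalidated. Histone loss remains a risk rather than a certainty, but confidence is high that it warrants six coverslips before every user inherits it.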